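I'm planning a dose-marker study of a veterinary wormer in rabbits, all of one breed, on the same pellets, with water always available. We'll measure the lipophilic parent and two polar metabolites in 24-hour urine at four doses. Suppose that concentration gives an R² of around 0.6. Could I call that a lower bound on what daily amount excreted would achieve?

You'd be assigning unexplained variation to one particular cause, in a design that already limits that cause. Leftover scatter doesn't reveal its origin, and adjusting for a minor contributor with an error-prone measurement can enlarge it.

Your rabbits' shared routine and full-day collections may remove much of the variation in dilution. Differences in uptake and metabolism would survive multiplication by volume, and urine lost on the tray would add error. Your supposed lower bound could well be the better of the two figures.

So no. In uniformly housed rats, amounts can fit dose worse for most pesticide analytes, probably for these reasons, and even polar metabolites improve slightly at best. For rabbits and your drug that's only a suspicion, but you can test it. Record volumes and see whether they change with dose. Subtract group means from log concentration and log volume, then regress the first set of residuals on the second. A slope near −1 indicates dilution, while anything above −0.5 means that multiplying increases log-scale scatter. Stay with concentration for each analyte unless bootstrapping rabbits within groups shows a clear R² advantage for amount.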